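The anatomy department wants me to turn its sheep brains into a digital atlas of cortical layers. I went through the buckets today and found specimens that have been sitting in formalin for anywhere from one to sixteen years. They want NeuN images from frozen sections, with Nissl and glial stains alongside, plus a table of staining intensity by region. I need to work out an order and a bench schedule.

My biggest decision is the NeuN antibody, and I need one that performs in tissue this old. Shopping by citations or clonality could leave most of the atlas blank. In human cortex, the rabbit monoclonal ab177487 is fine after a year but shows next to nothing once fixation reaches five. The mouse monoclonal ab104224, also from Abcam, holds up to about twenty with some fading, so I'll order that. The support is narrow, other labs get mixed results, and I can't assume sheep will behave alike. I'll run a pilot first.

1. I'll cut 50-μm sections from a one-year and a sixteen-year brain and handle them free-floating.
2. I'll put them in tubes of 10 mM citrate with 0.05% Tween 20 at pH 6.0, stand the tubes in boiling water for 20 minutes, and chill them on ice.
3. After quenching peroxidase, I'll give them an hour in 50% ethanol and two hours in 10% goat serum with 1% albumin.
4. They will spend 18 hours at room temperature in ab104224, initially at 1:5,000.
5. Next comes an hour in biotinylated anti-mouse IgG at 1:200, followed by an hour in avidin-biotin complex.
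6. I'll watch both samples develop in glucose oxidase-nickel-DAB for roughly ten minutes, then settle on one time for the whole atlas.

I should see nuclei and some cytoplasm throughout the gray matter. If the old brain alone is empty, I'll look for neurons with cresyl violet and test another antibody. Each glial marker gets at least two candidates too.

The intensity table needs separate care, since years in the bucket drain NeuN, Iba1 and Nissl signal yet may boost GFAP. That rules out Nissl as a reference. I'll lock the camera settings, average fields per region within each animal, and regress each stain on fixation years. Regional comparisons will use brains of similar storage time or include duration as a covariate.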